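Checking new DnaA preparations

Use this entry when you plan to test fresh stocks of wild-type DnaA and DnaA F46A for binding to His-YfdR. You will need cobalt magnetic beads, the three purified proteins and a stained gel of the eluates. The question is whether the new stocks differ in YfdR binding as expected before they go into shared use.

The YfdR band in this assay depends on which DnaA you add. Wild type increases it through the Phe46-dependent interaction, while F46A does not. How that interaction improves retention remains unresolved.

1. Mix 10 pmol of His-YfdR with 20 pmol of either DnaA. Equal inputs are what make the tubes comparable.

2. Set up each DnaA without YfdR, because DnaA sticks slightly to the beads.

3. Set up YfdR without DnaA to provide a baseline for bait recovery.

4. Bind on ice in 20 mM imidazole and wash in 50 mM. Time all tubes alike to limit handling differences.

5. Read both proteins against standard curves in the linear range, since saturated bands understate amounts.

6. Subtract each variant's bead-only background to obtain its YfdR-dependent recovery. Do not divide by the YfdR band, because wild type's larger denominator would make the stocks look more alike.

7. Complete three independent pull-downs to gauge scatter. Log corrected DnaA and recovered YfdR in separate columns, and judge the stocks on the DnaA column.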